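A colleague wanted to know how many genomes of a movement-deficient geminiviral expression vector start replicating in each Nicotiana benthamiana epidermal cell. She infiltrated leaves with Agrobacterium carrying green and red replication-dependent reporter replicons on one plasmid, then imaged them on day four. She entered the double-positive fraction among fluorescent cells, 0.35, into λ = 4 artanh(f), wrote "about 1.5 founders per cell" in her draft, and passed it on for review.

Her figure is only a lower bound. The formula assumes that each colour supplies half the founders, whereas linking the replicons ensures only equal delivery. If one colour starts less often, doubles become scarce and the bottleneck looks tighter, sometimes by about twofold. She should reanalyse the images as follows.

1. Tally green-only (G), red-only (R) and double-positive (B) cells for each repeat and dose. This matters most, because the two single-colour counts reveal the imbalance.

2. Compute λg = ln(1 + B/R) and λr = ln(1 + B/G), then λ = λg + λr and the green share p = λg/λ. If her cells happened to split 5:60:35, λ would be about 2.5 with the very same double-positive fraction. Comparing total green with total red cells would understate the skew.

3. Where repeats agree on λ, fit a common value per condition, letting each repeat keep its own p. Maximise the sum of G ln(Pg) + R ln(Pr) + B ln(1 − Pg − Pr), with Pg = (exp(pλ) − 1)/(exp(λ) − 1) and Pr = (exp((1 − p)λ) − 1)/(exp(λ) − 1).

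4. Obtain intervals by resampling whole leaves or plants. Precision depends on the rarer single-colour class, and an empty class leaves no finite upper bound.

5. Validate across conditions, since two parameters always fit one sample's three categories. She should confirm co-delivery with non-replicating reporters, compare linked and separate plasmids, and vary the inoculum tenfold. A steady λ would argue against delivery being limiting.

The revised draft should give p, λ and the mean per fluorescent cell, λ/(1 − exp(−λ)). It should also state that the model assumes independent Poisson founders and no spread between cells. The result is an average for detectable lineages, so individual cells can have more.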